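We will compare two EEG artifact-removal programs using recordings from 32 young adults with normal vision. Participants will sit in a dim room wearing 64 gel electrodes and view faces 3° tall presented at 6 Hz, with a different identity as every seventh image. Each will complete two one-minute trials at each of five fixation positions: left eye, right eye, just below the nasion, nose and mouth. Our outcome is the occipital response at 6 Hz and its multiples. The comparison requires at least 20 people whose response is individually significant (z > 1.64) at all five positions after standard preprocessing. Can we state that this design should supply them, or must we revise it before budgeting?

It helps to separate the two responses this sequence produces. The identity change occurs at 6/7 Hz, about 0.86 Hz, and gives a fairly small response that depends on where people look. Your outcome is the response at 6 Hz and its multiples, which is driven by every image appearing. It is much larger and does not require anyone to tell the faces apart.

For the design to fail, that general response would have to become weak at one or more fixation positions. The best argument is anatomical. Moving fixation from the eyes to the mouth shifts much of the face into the upper visual field, and the upper and lower fields activate differently oriented cortex, whose signals can partly cancel at the scalp. However, a 3° face stays within central vision at all five positions, where it stimulates a large area of cortex. Several visual areas contribute, with different orientations and timing, so cancellation across the occipital electrodes and all harmonics is unlikely. Amplitude may change while remaining easy to detect.

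Next consider whether two minutes is enough. A one-minute trial gives frequency bins about 0.017 Hz wide. The response collects in one bin per harmonic, while background activity spreads over many. Alpha activity may raise the noise near 12 Hz, but should largely spare 6 and 18 Hz. Occasional blinks will hardly disturb 720 stimulus cycles per position.

Finally, requiring five successes does compound the chance of failure, but typical responses should lie far above z = 1.64. Even if each position independently failed 5% of the time, about 25 of your 32 participants would qualify, and that failure rate is pessimistic.

Yes, you can state that this design should supply at least 20 qualifying participants, and budget for it without revision. I expect around 30 of the 32 to qualify, and am highly confident that you will meet the minimum.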